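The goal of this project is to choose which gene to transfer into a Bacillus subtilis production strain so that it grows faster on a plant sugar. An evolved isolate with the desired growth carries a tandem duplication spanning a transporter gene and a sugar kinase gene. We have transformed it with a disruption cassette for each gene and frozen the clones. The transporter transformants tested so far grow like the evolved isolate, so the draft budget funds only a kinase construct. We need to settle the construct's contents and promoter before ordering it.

The transporter will remain a candidate until we know which copy its transformants lost. Knockouts of identical repeats can be recovered so unevenly that an entire collection spares the copy responsible. Dropping the gene now could send the wrong construct into production.

1. **Assign every frozen clone to a copy.** This step matters most. For each gene, pair a primer past the insertion site with an anchor before the duplication for the first copy, or across the junction for the second. The enlarged product identifies the insertion. Verify that both repeats remain. Simply detecting an intact and a disrupted allele will not qualify a clone.

2. **Assess coverage.** Use about a dozen independently transformed clones per gene, counting possible siblings once. With no hits in a copy among n clones, its share q has a 95% upper limit of 1 − 0.05^(1/n). A 95% chance of recovery requires ln(0.05)/ln(1 − q) clones, about 300 if q is 1%. We will not fund open-ended screening, because q may be zero.

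3. **Look for unequal expression.** Examine the junction for an active gene reading into the second repeat without a terminator. Measure both genes' transcripts against the ancestor. An increase far beyond twofold suggests that an extra copy with its native promoter would not reproduce the trait.

4. **Address any untested copy.** Attempt disruption with a position-specific homology arm. This remedy is unproven, so map the resulting clones. In parallel, compare reporters containing no promoter, the native promoter, and the junction with that promoter. Record growth, since burden can distort their ratios.

5. **Choose the construct.** Where both knockouts exist, compare their growth directly, and include the gene if either loses the advantage. If neither does, test a double knockout before dropping it. Where one is missing, keep the gene as unresolved. Excess transcript and a strong junction reporter would justify a pilot construct with comparable expression, without proving that copy necessary. Confirm faster growth in the production background before scaling up.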